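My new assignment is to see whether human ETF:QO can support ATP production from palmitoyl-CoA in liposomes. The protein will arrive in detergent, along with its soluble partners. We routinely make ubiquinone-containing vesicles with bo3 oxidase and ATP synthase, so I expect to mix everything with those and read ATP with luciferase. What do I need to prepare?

I'll need fresh vesicles. Cereibacter sphaeroides ETF:QO in dodecyl maltoside, added to finished vesicles carrying the E. coli enzymes, transfers electrons but cuts ATP output from about 0.5 µM upward. NDH-2 working at 1 µM is therefore no reassurance. The human protein's threshold is unknown to me, but I need ATP, so I'll co-reconstitute.

That means giving liposomes 10 minutes on ice in 0.5% cholate, adding synthase, oxidase and finally ETF:QO, and waiting 15 minutes at 4 °C. Only then will I desalt cold, collect the vesicles and assay for gramicidin-sensitive ATP.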